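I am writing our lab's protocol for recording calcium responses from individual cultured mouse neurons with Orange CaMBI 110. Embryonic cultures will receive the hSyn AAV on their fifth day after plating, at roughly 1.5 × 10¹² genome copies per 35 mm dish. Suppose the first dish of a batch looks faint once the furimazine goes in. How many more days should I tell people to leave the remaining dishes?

Tell them to look at the fluorescence before granting any extra time. Neurons overexpressing this sensor develop puncta, and those cells barely glow with furimazine and don't react to stimulation. With your dose, day 4 after transduction is usable, but aggregation is extensive a day later. A faint batch may already have waited too long.

I would write the protocol this way.

1. Make BRIC with 100 µM diphenylterazine the default. Expressed the same way, it has no puncta, and its responses exceed even those of diffuse Orange CaMBI 110 cells.
2. For work that requires Orange CaMBI 110, reserve the microscope for day 4 after transduction. Use 100 µM furimazine, then bring potassium to about 30 mM.
3. Mark punctate neurons on a fluorescence image before anyone sees the responses. Leave them out, including on day 4, and state what proportion they made up.
4. Allow a faint batch more time only while its cells remain diffuse and a sister dish still responds. If puncta are widespread, start a new culture with BRIC or an earlier recording date.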